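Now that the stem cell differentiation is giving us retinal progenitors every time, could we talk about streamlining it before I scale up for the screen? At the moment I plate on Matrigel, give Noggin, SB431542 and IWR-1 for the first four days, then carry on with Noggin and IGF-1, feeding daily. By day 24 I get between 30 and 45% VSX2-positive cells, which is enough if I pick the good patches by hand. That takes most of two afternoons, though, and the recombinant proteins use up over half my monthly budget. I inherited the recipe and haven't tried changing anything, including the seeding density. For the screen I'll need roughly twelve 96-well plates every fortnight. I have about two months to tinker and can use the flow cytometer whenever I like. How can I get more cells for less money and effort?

I'd replace Noggin with LDN-193189 and optimize seeding density first. The swap should cut costs most, and density is your best chance of enough purity to stop picking.

1. In the first month, compare Noggin with 50, 100 and 200 nM LDN at half, normal and double your usual density, in duplicate 24-well cultures. Add separate arms with half or no IGF-1, and with feeding every other day after day four.
2. Include an arm that stops BMP inhibition after day four, since prolonged blockade can work against retinal identity. Try it with and without about 50 ng/ml BMP4 on day six, diluted out by half-medium changes.
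3. Try leaving out SB431542, with both Noggin and LDN. In adherent human embryonic stem cells, blocking Activin/Nodal for even the first four days can lower eye-field gene expression. This may not hold for your line and medium, so check RAX and LHX2 around day 12, and drop the drug only if VSX2 purity and yield hold or improve.
4. At day 24, measure VSX2 by flow on whole, unpicked wells, using undifferentiated cells as the negative control. Rank conditions by purity and cost per positive cell.
5. In the second month, combine the winners in three overlapping runs, and check that they behave like handpicked cells in your assay.

If purity stays too low, try lifting the sheet as clumps into suspension and selecting the bright neuroepithelial aggregates.

Finally, make large batches and freeze them, testing recovery now with your current cells. At 10,000 to 20,000 per well, you'll need 12 to 23 million cells a fortnight, so bank about twice that per round to cover losses.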